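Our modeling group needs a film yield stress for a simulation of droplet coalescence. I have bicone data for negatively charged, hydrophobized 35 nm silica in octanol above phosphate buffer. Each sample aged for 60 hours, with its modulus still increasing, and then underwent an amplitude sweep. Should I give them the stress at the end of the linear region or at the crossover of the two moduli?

Most people would take the crossover, but either number could describe sediment. Water entering octanol appears to aggregate silica, which then sinks onto an interface that repels it. Presaturating may only hasten this.

Before sending anything, watch haze and supernatant concentration for 60 hours in dry, partly wet and saturated dispersions, and dry dispersion over buffer, reproducing your cell's material and depth. Also compare pendant drop tension with a particle-free blank. Haze and unchanged tension would point, indirectly, to sedimentation. In that case, withhold both stresses, since neither can be assigned to a droplet's film.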